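A plant biochemist who sees a band vanish with reductant naturally assumes a disulfide-linked complex of the target. Near 50 kDa in leaf extracts, I read, it may be nonspecific antibody signal, probably on abundant Rubisco, by an unknown mechanism. What I take from this is that a plausible position doesn't establish identity.

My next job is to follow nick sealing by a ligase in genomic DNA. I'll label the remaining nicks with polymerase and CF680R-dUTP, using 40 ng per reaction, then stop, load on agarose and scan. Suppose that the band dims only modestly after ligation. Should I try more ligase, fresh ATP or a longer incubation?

All three assume that what glows at the DNA's position is labeled DNA. If two things run together, eliminating one leaves the other looking like a stubborn remainder. My counterpart to Rubisco is known to exist: CF680R-dUTP carries fluorescent impurities that comigrate with genomic DNA, far behind free nucleotide. No ligase could lower that floor, so I'd underrate the sealing.

First, then, I'll repeat the assay with every stopped reaction passed through a P30 gel-filtration spin column. A no-DNA reaction, loaded with and without cleanup, should show the floor and its removal. I'll also subtract a cleaned no-polymerase control and normalize to recovered DNA before judging how many nicks remain.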